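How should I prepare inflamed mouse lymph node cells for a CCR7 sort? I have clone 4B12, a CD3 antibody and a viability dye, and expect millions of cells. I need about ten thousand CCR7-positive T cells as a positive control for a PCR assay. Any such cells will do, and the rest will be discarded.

Best answer. The usual worry is dead cells soaking up antibody, but your viability dye handles that. You are also relying on one binding site in a tissue full of its natural partner, and occupied sites can escape detection. Specifically, bound CCL19 can hide surface CCR7 from 4B12. Experience varies between labs, so anyone comparing expression across groups should check it by staining with and without a brief acid wash.

For that to spoil an experiment, however, the missed cells have to matter. Masking can push a positive cell out of your gate, but cannot bring a negative one in, and you need only a small, unrepresentative share of the positives.

Use ordinary direct staining. Set the gate with a fluorescence-minus-one control, and collect live, single, CD3-positive cells that lie clearly above it.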